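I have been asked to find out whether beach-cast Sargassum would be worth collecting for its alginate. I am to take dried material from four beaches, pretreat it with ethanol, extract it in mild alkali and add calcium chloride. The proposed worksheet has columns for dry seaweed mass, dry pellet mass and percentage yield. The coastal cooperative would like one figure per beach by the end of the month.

A quick answer would credit everything in the pellet to alginate and ignore any left in the liquid. In sugar kelp extracted with 0.01 M alkali, the pellet measures about one-twentieth mannuronic acid at best, fucose is more abundant, and some alginate appears only after ethanol is added. Those proportions belong to kelp, but I should expect that Sargassum weights may well run high too, and check once.

I will make triplicate precipitates and wash half of each. I need dry mass and ash for the halves, plus fucose and both uronic acids for the halves and supernatants. A known alginate goes through hydrolysis with them so that I can correct for recovery.

If the washed solid is essentially calcium alginate and little stays dissolved, I can simply wash and weigh. Otherwise my first attempt will be to sum, over the calcium and ethanol precipitates, 100 × dry mass × corrected mannuronic-plus-guluronic mass fraction × 0.907 ÷ dry seaweed mass. Until then, I will head the yield column "CaCl₂-precipitated solids".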